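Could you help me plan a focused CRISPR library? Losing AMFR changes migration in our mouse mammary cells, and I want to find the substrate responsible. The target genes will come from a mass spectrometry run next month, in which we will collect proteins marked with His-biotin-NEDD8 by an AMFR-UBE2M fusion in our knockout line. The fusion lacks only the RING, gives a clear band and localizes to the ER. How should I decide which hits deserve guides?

Before choosing genes, establish that the fusion transfers NEDD8. Expression and ER localization do not show that. AMFR with its membrane region retained can be nearly inactive as a UBE2M fusion, in which case your library would mostly target purification background.

1. **Add two short constructs now.** Fuse UBE2M to the CUE domain alone and to the stretch from CUE through G2BR, both without the RING. Although these regions are known for binding ubiquitin and an E2, the fragments can label even a membrane-anchored substrate. If time allows only one, make CUE through G2BR.

2. **Run a side-by-side pilot.** Put these and your existing fusion into the knockout line with tagged NEDD8. Use unfused AMFR as the baseline.

3. **Select on transfer.** Blot for each fusion and for total NEDD8 conjugates, then test modification of FAF2. Drop any construct that fails either activity test, however good its localization. The support for short fragments is qualitative and the mechanism is unproven, so trust the blots from your cells.

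4. **Collect the candidates.** Take two active fusions, if available, through nickel and then streptavidin purification for mass spectrometry. Include unfused UBE2M and a binding-defective fragment as controls.

5. **Rank the hits.** Check for known partners such as FAF2 and BAG6, then favor proteins reproducibly enriched over controls. Fragment boundaries can change list length severalfold, and a longer list need not be more specific.

6. **Order the library.** Use several guides per candidate, with nontargeting controls, and test migration in parental and AMFR-null cells.

7. **Validate the genes that matter.** CUE may capture proteins ubiquitinated by other ligases. Use endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after changing intact AMFR levels.

Soluble fragments may miss substrates recognized inside the bilayer, so add established AMFR substrates to the library even if they are absent from your list.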